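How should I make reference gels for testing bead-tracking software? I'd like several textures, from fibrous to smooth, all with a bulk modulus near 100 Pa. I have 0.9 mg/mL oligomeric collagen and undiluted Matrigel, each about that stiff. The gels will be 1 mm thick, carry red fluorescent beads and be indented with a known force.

Best answer: Intermediate textures mean combining two load-bearing meshes, and pouring one into the other leaves both sparser. Since a mesh at half density usually keeps well under half its stiffness, the moduli needn't average. Your beads would move farther than expected in such blends, and you might blame the software.

With these two stocks, expect about 100 Pa at 25% Matrigel by volume, but less than either pure gel at 50–75%. The likely reason is that dilution and a less connected collagen network overwhelm any reinforcement. This isn't widely replicated, so treat the percentages as approximate.

Start with the two pure gels and three parts collagen to one part Matrigel. Measure each in triplicate, beads included, at 1 Hz and 1% strain after 30 minutes on a rheometer at 37 °C. If you need the Matrigel-rich textures too, measure those and give each its own modulus in your calculations.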